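## A negative control that still rescues

In tapasin-knockout human cells, overexpressed TAPBPR partly restores surface MHC-I, and its usual negative control, the TN6 mutant, also rescues effectively. TN6 disrupts binding to folded MHC-I, so rescue by ordinary, intracellular TAPBPR can make an editing-defective variant look functional.

To screen for peptide editing, fuse the TAPBPR luminal domain to the HLA-G transmembrane domain. This chimera reaches the cell surface. Its wild-type version rescues, and its TN6 version does not.

## Why the formats might differ

This is not a like-for-like test of location, because the transmembrane domain and tail also change, and expression may differ. One possibility is that TN6 still chaperones nascent MHC-I inside the cell. Another is that weak residual binding suffices when TN6 is concentrated in the ER.

## Running the screen

Include empty vector, wild-type chimera and TN6 chimera, and read surface MHC-I by flow cytometry 24 hours after transfection. Calculate relative rescue as (mutant − vector)/(wild type − vector), and expect TN6 near zero. Measure total and surface TAPBPR so that you do not mistake poor expression for inactivity.

One workable route to better editors is to mutagenize the chimera's interface and sort for high surface MHC-I. Combine substitutions at mutation-tolerant positions, favoring those that enrich more in the chimera than in intracellular TAPBPR.

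Rescue is indirect, so confirm hits with purified ectodomains. Follow fluorescent peptide loading by polarization, using a moderately stable placeholder peptide with little spontaneous exchange. Fit a single exponential at each TAPBPR concentration, then compare slopes of apparent rate against concentration. Good combinations can raise this slope roughly ten- to a hundredfold over wild type on the screened allotype or a close relative. Other allotypes may gain nothing.

## How far it holds

The contrast holds for overexpressed human TAPBPR and HLA-A\*02:01 in tapasin-knockout Expi293F cells. Chicken and mouse chimeras do not rescue this allotype, although purified chicken TAPBPR catalyzes exchange, so failed rescue does not prove inactivity. The wild-type human chimera does not rescue HLA-A\*01:01, but some improved variants do.

If you change the cell line, allotype, anchor or expression level, first check that an active chimera rescues and TN6 does not at matched expression. Rely on purified-protein exchange until those controls separate.

TN6 remains a suitable negative control for binding to folded MHC-I in vitro. Intracellular TAPBPR, compared with empty vector, still tells you whether a variant restores surface MHC-I.

## What to do by default

When your question is editing, screen with the HLA-G chimera, use its TN6 version as the negative control, and confirm hits by peptide exchange with purified protein.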